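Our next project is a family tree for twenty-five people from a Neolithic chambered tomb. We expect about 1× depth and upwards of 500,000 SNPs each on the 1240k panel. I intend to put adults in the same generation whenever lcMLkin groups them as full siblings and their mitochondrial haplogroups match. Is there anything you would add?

Parent and child share essentially whole chromosomes, whereas siblings share about three quarters of the genome in more fragments. Use that difference, since lcMLkin can group a parent and child with siblings even at your SNP counts.

Impute individuals separately with GLIMPSE, run ancIBD, and plot number against total length for segments over 12 cM. For borderline pairs, inspect mismatch rates in 1 Mb windows, where flatness suggests parenthood. Assign generations when these patterns and the other relatives agree, and otherwise leave the kind of first-degree relationship open.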